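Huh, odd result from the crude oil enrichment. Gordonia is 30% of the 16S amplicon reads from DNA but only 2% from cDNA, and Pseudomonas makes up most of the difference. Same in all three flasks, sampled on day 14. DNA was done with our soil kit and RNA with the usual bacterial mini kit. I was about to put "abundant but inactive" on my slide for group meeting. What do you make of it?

I'd hold off on "inactive", because my first suspicion is that your RNA prep didn't break open the Gordonia. Soil DNA kits generally use bead beating, whereas bacterial RNA mini kits usually rely on a brief, low-dose lysozyme step and lysis buffer. Gordonia's mycolic acid envelope resists that mild treatment, while Pseudomonas lyses easily. Unless you strengthened the lysis, you could get exactly this pattern, and it would repeat in all three flasks.

The quickest test is to split a spare frozen pellet or fresh sample. Extract half as before, and bead beat the other half in the same lysis buffer with 0.1 mm zirconia beads, using three 45 second bursts with ice between. Treat both with DNase, include no-RT controls, and compare Gordonia with total bacterial 16S by RT-qPCR, or resequence. If its share jumps with beads, you've found extraction bias. For future runs, take DNA and RNA from one bead-beaten lysate, and include the oil layer and flocs, since Gordonia tends to cling to oil.

If beating gives scant or smeared RNA, Gordonia also opens with enough lysozyme. Use 100 µL of 40 mg/mL per 10 mg of wet cells at 37 °C for one hour, then your kit's lysis buffer and column. In a mixture, Pseudomonas RNA could degrade during that hour, so check that Gordonia's copies per mL rise as well as its share.

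If it stays near 2%, the difference may well be biological. Gordonia could have grown early on the alkanes and slowed by day 14, leaving plenty of DNA in resting or dead cells. Even then, rRNA is a rough guide to activity, since a slow grower can degrade oil with far fewer ribosomes than Pseudomonas, and one group's share falls whenever another's rises. Sampling around days 3, 7 and 14 for Gordonia alkB transcripts, ideally with alkane loss by GC, would tell you much more.

For group meeting, show the result with something like "Gordonia is 30% of DNA reads but 2% of cDNA reads at day 14. Extraction methods differed, so the next step is to test for lysis bias."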